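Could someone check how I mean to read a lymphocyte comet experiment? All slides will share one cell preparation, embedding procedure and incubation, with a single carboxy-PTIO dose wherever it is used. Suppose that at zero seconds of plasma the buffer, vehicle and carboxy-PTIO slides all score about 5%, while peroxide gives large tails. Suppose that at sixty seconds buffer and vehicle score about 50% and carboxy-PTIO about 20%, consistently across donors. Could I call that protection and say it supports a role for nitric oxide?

Yes, with those readings you could.

The time to withhold that conclusion is when the scavenger treatment damages cells before any exposure, as can happen even with a compound that protects naked DNA. Carboxy-PTIO delivered from a 1 mM stock in distilled water, for 30 minutes at 37 °C, puts embedded human lymphocytes at about 60% comet damage whether or not plasma follows. With a baseline like that, or no baseline at all, nitric oxide's role in the cells has to be reported as undetermined. Outcomes vary between labs, and in some other cells and assays the compound is harmless to DNA or reduces damage, which is why you check it in your own setup.

Your zero-second carboxy-PTIO slide is that check. It uses the same cells, dose and assay, and it would be level with buffer. You can therefore do the standard analysis.

1. Tabulate the raw scores for every group, including the zero-second slides and the peroxide control, which shows that the assay responds.
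2. State that unexposed vehicle matches buffer and that unexposed scavenger matches vehicle. Those two comparisons clear the solvent and the reagent respectively.
3. Compare exposed scavenger slides with exposed vehicle slides within each donor. Use donors as your replicates, rather than individual comets.
4. Give the difference with its confidence interval. On your supposed figures, the scavenger would lower the score by about 30 percentage points.
5. Describe the stock, final dose, embedding and incubation, so that readers know which conditions the result covers.

You would have no reason to lower the dose, shorten the incubation or switch solvents. Go ahead and report that carboxy-PTIO protects these lymphocytes, supporting a contribution from nitric oxide to the plasma damage.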